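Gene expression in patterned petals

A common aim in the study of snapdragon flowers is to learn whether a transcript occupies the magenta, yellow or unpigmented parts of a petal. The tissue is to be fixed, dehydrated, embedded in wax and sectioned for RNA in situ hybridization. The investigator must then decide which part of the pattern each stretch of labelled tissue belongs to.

Inspect the slides before removing the wax. One might expect water-soluble pigments to be long gone, yet snapdragon's magenta and yellow can remain visible at this stage and disappear during dewaxing and later treatments, though support for both observations is sparse. A picture of the fresh petal shows a curved surface, while a picture in wax shows the cells that will be probed. Cut across the differently coloured regions, photograph any colour, and record which section each image shows. After hybridization, use that image as a guide to the section's pigmented regions.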